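How stopped is a stopped cell? I've been reading about azide, used to halt metabolism when testing whether a compound needs active bacteria to disperse a biofilm. Preservative doses leave Salmonella biofilms active, possibly through tolerance, so dispersal can seem to need no metabolism. Any incomplete block could make a requirement vanish that way.

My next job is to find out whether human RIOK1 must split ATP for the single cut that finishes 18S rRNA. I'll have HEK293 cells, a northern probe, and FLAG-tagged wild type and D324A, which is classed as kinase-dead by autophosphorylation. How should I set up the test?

I too would be borrowing a zero, and whatever activity survives could do the work unnoticed. D324A is my azide and the cut is my dispersal, so rescue would tempt me to dismiss catalysis. But I can't titrate a mutation, and each particle may need just one ATP.

In fact, D324A on matured 40S subunits appears to hold ADP and a phospho-aspartate. It probably splits ATP and keeps the products, which a free-phosphate assay would miss. Rescue therefore can't show that catalysis is dispensable.

I'll stall particles by depleting RPS26, test adding it back, and give each protein buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour. Stimulation by AMP-PNP would suggest that binding suffices, while failure would be ambiguous. I'll also supply alpha-labelled ATP and denature the complexes to count bound ADP.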